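A fly geneticist would naturally assume that a silencing RNA hairpin acts through its target gene. Yet in neurons, even a targetless hairpin can activate the energy sensor AMPK, possibly by engaging the silencing machinery. Comparison with hairpin-free flies adds the tool's effect to the gene's, as can happen with any means of changing expression.

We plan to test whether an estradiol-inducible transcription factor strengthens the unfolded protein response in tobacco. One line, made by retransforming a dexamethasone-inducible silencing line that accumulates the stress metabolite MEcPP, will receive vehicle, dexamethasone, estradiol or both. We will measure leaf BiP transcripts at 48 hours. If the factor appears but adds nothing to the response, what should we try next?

Here too, the tool and the intended change always arrive together. Only their sum is measured, so opposing effects can cancel. Estradiol corresponds to expressing a hairpin, and the factor to losing the target. If estradiol lowers BiP while the factor raises it, we would discard a real enhancer.

In MEcPP-stressed Arabidopsis, estradiol can dampen these stress markers without any estradiol-inducible construct, although silencing and MEcPP are unchanged. In tobacco this is only a suspicion, but testing it takes priority over unstressed baselines, ideally from the first experiment.

Give dexamethasone to the parent and the retransformed line together, each with estradiol or its vehicle. Subtract the parent's log2 response to estradiol from the retransformed line's. Masked enhancement should appear as a fall in the parent that is smaller or absent when the factor is induced.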